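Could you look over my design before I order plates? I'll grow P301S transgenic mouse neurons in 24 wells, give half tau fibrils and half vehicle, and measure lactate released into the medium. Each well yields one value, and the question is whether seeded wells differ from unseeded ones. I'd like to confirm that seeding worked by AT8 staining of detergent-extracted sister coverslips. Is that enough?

Yes. Extraction becomes a concern when inclusion-free cells in a seeded culture are taken as healthy controls, because it can remove their diffuse AT8 staining. Labs report differing results there, so you would check unextracted coverslips before making that comparison.

You are comparing whole wells against unseeded P301S wells, and your stain only has to show that aggregates formed. Randomise treatments across the plate, repeat with independent culture preparations, and process both sets of coverslips identically. Go ahead with extracted AT8 and compare lactate between the two conditions.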